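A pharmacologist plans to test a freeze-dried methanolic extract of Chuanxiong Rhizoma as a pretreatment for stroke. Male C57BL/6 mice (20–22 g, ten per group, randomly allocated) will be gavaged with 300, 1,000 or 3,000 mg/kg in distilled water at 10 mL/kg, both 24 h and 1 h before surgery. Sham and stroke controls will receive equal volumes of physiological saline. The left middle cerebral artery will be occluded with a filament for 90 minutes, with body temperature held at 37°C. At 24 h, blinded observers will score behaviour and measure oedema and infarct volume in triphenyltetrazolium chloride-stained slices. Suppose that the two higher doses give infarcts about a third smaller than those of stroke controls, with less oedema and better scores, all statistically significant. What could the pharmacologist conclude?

Your controls receive saline while the extract is given in water, so the vehicles differ. Each gavage is only about 0.2 mL, however, containing under 2 mg of salt in the controls. That is small beside daily dietary intake and is very unlikely to shift infarct volume by a third. The lowest-dose group also receives the same water, so a lack of protection there would argue further against a vehicle effect.

Swelling can inflate the apparent infarct at 24 h, which means that reduced oedema could account for some of the volume difference. Calculating the infarct as the contralateral hemisphere minus surviving ipsilateral tissue addresses this using the same slices. Swelling would have to differ greatly to explain the entire reduction, and the better behavioural scores support a real benefit.

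You could reasonably conclude that oral pretreatment at 1,000 and 3,000 mg/kg reduces brain injury and neurological deficits at 24 h after transient occlusion in these male mice. Report the oedema-corrected volumes. The experiment leaves open whether protection comes from better perfusion or a direct action on brain tissue, whether it lasts, and whether dosing after stroke would work.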